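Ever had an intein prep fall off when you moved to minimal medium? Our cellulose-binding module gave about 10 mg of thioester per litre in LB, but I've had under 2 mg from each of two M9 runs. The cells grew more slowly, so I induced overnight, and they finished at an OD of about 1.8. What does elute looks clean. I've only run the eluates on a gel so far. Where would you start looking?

I'd start with a gel of whole cells, soluble fraction, pellet, flow-through and resin after elution, beside LB samples if you have them. A drop in M9 is common, and my bet is fewer cells making less fusion each. Divide both yields by final OD to see how much biomass alone explains.

- A weak precursor band means poor expression, often from exhausted or acidified medium. Use 4 g/L glucose, trace metals, thiamine and baffled flasks, adapt the starter to M9, and check that the final pH is above about 6.5.
- A strong free intein band means cleavage in the cells during the long induction. The released module is lost before elution, so the eluate still looks clean. Induce for less time, or at 16 to 18 °C. If it persists with Mxe GyrA after a flexible linker, try glycine as the last residue, which often stays attached better than lysine, arginine or glutamine. This varies by construct, so check in a small prep that 200 mM MESNA still releases it.
- Precursor in the pellet means aggregation, so induce cooler with 0.1 mM IPTG.
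- Precursor left on the resin means incomplete cleavage. Make fresh MESNA and check the pH.

For the next run, I'd use supplemented M9 and induce at an OD of 0.8 at 18 °C, sampling at six hours and overnight. If that stays low, grow in LB to an OD of 0.7, transfer the washed cells into a quarter volume of M9 and induce an hour later.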